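Polymer precipitation is meant to gather the vesicles that cells release, so that their RNA can be read. From flavivirus-infected cultures it gathers virus too, inflating the apparent cargo. Moderate heat with an RNA-digesting enzyme clears the viral contribution, after which both removal and vesicle survival need checking. In general, bulk analysis cannot distinguish contents from company.

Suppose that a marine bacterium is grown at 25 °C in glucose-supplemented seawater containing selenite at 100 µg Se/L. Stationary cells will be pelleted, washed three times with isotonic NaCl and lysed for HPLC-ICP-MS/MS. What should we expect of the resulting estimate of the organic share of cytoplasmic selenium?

Match the parts before predicting.

| Role | Vesicles | Bacteria |
|---|---|---|
| Wanted | Enclosed RNA | Cytoplasmic selenium |
| Also collected | Viral RNA | Selenite on and between cells |
| Step that merges them | RNA extraction | Lysis |
| Must survive cleaning | Vesicle cargo | Organic selenium |

Any external selenite enlarges the denominator, so expect the organic share to err low, understating assimilation. How much binds to this bacterium is unknown.

The vesicle remedy does not transfer, because selenite has to be dislodged from intact cells. Marine phytoplankton offer the lead: plain isotonic washes leave selenite on them, whereas phosphate strips more and largely preserves organic selenium.

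Try three cold centrifugal washes in 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5, alongside a phosphate-free series. Extract a portion of cells after each round. Success should appear as selenite per cell declining to a floor with organic peaks unchanged. If those peaks shrink too, suspect leakage or cell loss and adjust salinity or spin force.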